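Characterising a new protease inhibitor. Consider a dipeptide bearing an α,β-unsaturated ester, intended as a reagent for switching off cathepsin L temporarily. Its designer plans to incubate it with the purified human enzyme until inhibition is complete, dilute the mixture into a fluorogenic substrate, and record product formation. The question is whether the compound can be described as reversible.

Complete inhibition is a poor signal to end the incubation. Some esters of this class silence cathepsin L in 30 minutes, although the activity recoverable by dilution goes on dwindling for hours, eventually to almost nothing.

Incubate 100 nM enzyme with 500 nM inhibitor for both 1 and 12 hours, alongside vehicle and known reversible and irreversible inhibitors. Dilute 100-fold into substrate at about five times Km. For each time, calculate:

Recovery = final steady rate with inhibitor ÷ rate of vehicle control of equal age.

Matching ages matters because untreated enzyme loses over a third of its activity in the interval.

If, as seems likely, the ester's decline comes from gradual conversion to an irreversible adduct, the 12-hour sample should remain inactive through prolonged dialysis and still show that adduct by mass spectrometry. Both findings are required, since recovery from a reversible aldehyde also fades.

Describe the reagent as reversible over 12 hours when both recoveries are substantial and similar. When the later one is lower, defer the description and begin dialysis.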